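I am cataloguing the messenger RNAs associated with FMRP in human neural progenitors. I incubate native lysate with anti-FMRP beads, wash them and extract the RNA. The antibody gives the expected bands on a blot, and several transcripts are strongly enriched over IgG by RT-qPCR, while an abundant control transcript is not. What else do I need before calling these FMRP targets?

You need the same pulldown from FMR1-knockout progenitors. FMRP has two RNA-binding relatives, FXR1 and FXR2, and an antibody that ignores them when denatured may grab them when folded. Their RNAs would then look like FMRP targets, however clean your IgG sample is.

Check how well the antibody's target region is conserved, and get a selective detection antibody for each relative. Process normal and knockout lysates side by side, splitting every input, IgG and IP sample between RNA measurement and blots for all three proteins. Keep probing for a relative that is invisible in lysate, since capture can concentrate it. Note whether either rises in the knockout input, which would overstate the usual cross-capture.

These proteins associate with one another, so only the knockout separates passengers from directly captured relatives. When relatives and transcripts drop out of its precipitate while staying in its input, you can call recovery FMRP-dependent, although binding may be indirect. When they stay above IgG, the antibody cross-reacts. FMRP might still carry those RNAs, but withhold the assignment until another antibody passes this test.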